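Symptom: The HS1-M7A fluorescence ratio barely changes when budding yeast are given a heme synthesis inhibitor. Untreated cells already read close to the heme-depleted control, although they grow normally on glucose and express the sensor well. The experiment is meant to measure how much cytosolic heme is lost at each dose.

Check the strain's HAP1 genotype before raising the dose. With functional Hap1, as in W303, healthy cells have little free heme, and M7A usually sits near its floor. The familiar 20-50% occupancy belongs to Hap1-defective S288C derivatives. If Hap1 is functional, switch to the tighter-binding HS1, which should start around 70% full. That figure has limited support, so verify it in untreated cells. Calculate (R − R_empty)/(R_full − R_empty), where R is eGFP/mKATE2 and the limits come from your own strain, heme-depleted or permeabilized and hemin-saturated. If HS1 is substantially loaded, repeat the dose series with it.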